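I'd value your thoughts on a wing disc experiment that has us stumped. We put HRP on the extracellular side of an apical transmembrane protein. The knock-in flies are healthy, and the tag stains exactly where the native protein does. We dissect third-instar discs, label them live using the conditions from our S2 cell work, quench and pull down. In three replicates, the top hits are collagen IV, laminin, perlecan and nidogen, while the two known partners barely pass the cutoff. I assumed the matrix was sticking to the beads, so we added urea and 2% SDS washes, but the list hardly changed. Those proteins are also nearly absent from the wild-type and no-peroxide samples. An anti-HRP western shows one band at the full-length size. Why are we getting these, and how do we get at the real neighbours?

Those proteins are probably truly biotinylated, which is why harsher washes failed. Your S2 conditions likely make excess radicals, which can travel micrometres to the basement membrane and label its abundant reactive residues. That still requires HRP and peroxide, hence your clean controls. Shed HRP is less likely given the single band.

Co-stain HRP and biotin in confocal cross-sections. If biotin is basal, titrate substrate through 500, 50, 20 and 10 µM, with a 30-minute preincubation and one-minute peroxide pulse, or shorten the pulse to 15 seconds. Repeat the pulldown once biotin matches the bait, retitrating if you change the preparation to scale up.

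If apical signal never emerges, suspect poor access to the sealed lumen, which lets even a tiny basolateral pool dominate. Compare intact discs with discs whose peripodial membrane is nicked. If you use impermeant biotin-XX-phenol, try ordinary biotin-phenol too, accepting some secretory pathway labelling.

Failing that, label lightly fixed, permeabilised discs. A general membrane HRP control will help subtract the remaining matrix.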